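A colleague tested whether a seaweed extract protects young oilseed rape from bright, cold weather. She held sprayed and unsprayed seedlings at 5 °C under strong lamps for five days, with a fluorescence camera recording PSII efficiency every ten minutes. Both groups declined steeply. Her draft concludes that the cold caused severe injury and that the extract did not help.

Some of that injury may come from the camera. In chilled Arabidopsis, saturating pulses given more than hourly can be substantially inhibitory despite their tiny light dose. The same effect here could obscure a benefit of the spray.

Repeat the run with readings 60 minutes apart. Keep any daytime dark relaxation near two minutes, since longer periods may also stress seedlings. The evidence is preliminary and rape may differ, so include seedlings flashed only before dawn. If they retain higher daily Fv/Fm, or higher ΦPSII at one final reading, measure the others less often.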